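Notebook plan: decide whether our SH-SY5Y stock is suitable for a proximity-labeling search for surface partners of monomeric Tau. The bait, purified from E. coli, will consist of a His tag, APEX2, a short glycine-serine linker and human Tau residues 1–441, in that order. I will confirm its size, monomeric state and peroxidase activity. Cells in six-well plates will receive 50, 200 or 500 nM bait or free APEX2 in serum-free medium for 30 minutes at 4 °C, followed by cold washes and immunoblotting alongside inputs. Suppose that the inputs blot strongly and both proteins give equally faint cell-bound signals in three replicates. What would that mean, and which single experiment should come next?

Your blot would record how much fusion protein survives washing and reaches the lysate, whereas your decision concerns whether these cells can bind Tau. Strong inputs show that the antibody recognizes both proteins, and three replicates show consistency, but all three share the same construct and procedure.

The conditions seem an unlikely explanation. Cold suppresses uptake while allowing surface binding, serum competitors are absent, and 500 nM should be enough to reveal Tau's association with heparan sulfate. Washing could remove short-lived complexes, and bound protein may be a tiny fraction of the input, so sensitivity remains open. Your stock could also be poor in binding sites, although SH-SY5Y cells would ordinarily be expected to have them.

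The untested step is that your fusion behaves like Tau. Size, monomeric state and peroxidase activity can all be correct without the Tau portion binding anything. APEX2 is far from the basic repeats in sequence, but Tau is flexible and makes long-range contacts, so an acidic enzyme on a short linker could weaken its surface interactions. Changing cell lines would carry that defect along, and proceeding to labeling would leave another negative just as ambiguous.

Removing APEX2 tests this directly. Keeping the His tag lets you detect all the proteins with one antibody, without confusion from endogenous Tau. If His-Tau binds and the fusion does not, the cells are competent and the bait needs redesigning. If both stay faint, suspicion moves to the stock or the assay.

I would read the result as no detectable Tau-dependent binding by this construct, with the stock's suitability still undecided. Interference from APEX2 is a plausible but unproven risk. Next, repeat the binding assay on the same stock with monomeric His-Tau lacking APEX2, alongside equimolar fusion and His-tagged APEX2, blotting for His. Lyse directly in the wells, since trypsin would remove bound protein.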